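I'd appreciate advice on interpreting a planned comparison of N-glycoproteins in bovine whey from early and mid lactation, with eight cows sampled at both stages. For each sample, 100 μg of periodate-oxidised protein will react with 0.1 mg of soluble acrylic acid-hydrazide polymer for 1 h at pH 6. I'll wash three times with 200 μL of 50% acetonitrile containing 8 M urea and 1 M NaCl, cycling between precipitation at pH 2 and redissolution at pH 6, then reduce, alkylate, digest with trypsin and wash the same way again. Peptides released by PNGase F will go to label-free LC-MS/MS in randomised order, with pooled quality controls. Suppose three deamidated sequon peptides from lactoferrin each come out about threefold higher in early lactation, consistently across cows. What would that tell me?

Each peptide's signal reflects how much lactoferrin was in your 100 μg, what fraction carried a glycan at that site, and how well it was recovered. The main interpretive risk is crediting the change to glycosylation. Several bovine lactoferrin sites are normally close to fully occupied, leaving little room for a threefold rise, and three sites moving together is just what a change in protein abundance would produce. Lactoferrin is also known to vary with lactation stage, being particularly concentrated in colostrum.

I also considered whether abundant whey proteins, especially β-lactoglobulin, could precipitate with the polymer and mask glycopeptides. Some carryover is likely, but urea, salt and acetonitrile disrupt the main kinds of sticking, redissolution frees trapped material, and you wash again after digestion. To create your result, the residue would have to suppress three peptides, probably eluting at different times, by about two thirds, consistently in the mid-lactation samples. That is unlikely. Losing some weak identifications is a more plausible cost.

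Spontaneous deamidation can mimic the PNGase F signature, but it would require unglycosylated versions of all three peptides to survive those washes in quantity. For a well-established glycoprotein such as lactoferrin, true release is much the likelier source.

I would conclude that lactoferrin glycosylated at those sites is about threefold more abundant per unit of whey protein in early lactation, most likely because there is more lactoferrin. That doesn't establish higher occupancy, altered glycan structures or a threefold difference per millilitre of milk. To separate abundance from occupancy, measure lactoferrin peptides lacking sequons in unenriched digests of the same samples. I would expect those to rise about threefold too, leaving the glycopeptide-to-protein ratios roughly unchanged.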